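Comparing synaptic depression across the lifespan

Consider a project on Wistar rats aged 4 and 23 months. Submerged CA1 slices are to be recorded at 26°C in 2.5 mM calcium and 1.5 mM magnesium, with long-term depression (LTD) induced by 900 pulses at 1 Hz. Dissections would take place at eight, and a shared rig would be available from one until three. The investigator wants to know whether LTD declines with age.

A conclusion that aging leaves LTD intact would miss a deficit visible earlier that day. This booking samples only 5–7 hours after dissection, when the ages have largely converged. At 3–5 hours, aged LTD is roughly half the adult value or less, and before three hours neither age shows any. The investigator should therefore book the rig from eleven and time every train from dissection. Both ages should be recorded in both windows, with start times balanced within each, and the two windows should be analyzed and reported separately.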